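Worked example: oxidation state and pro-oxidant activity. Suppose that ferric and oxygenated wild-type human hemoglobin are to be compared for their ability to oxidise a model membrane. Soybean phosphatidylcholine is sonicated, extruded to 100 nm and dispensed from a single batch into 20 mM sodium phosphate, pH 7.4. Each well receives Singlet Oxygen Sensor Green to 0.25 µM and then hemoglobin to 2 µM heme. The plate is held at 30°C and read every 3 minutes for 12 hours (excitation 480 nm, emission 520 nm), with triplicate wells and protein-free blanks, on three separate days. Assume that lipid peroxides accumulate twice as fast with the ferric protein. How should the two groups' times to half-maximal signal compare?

I start with what each hemoglobin meets in the well. The ferric protein reacts with traces of lipid hydroperoxide, cycles through ferryl heme and starts radical chains. The oxygenated protein gradually autoxidises over hours at 30°C, faster once peroxides appear, so it will not stay purely oxygenated. That could narrow the gap, but the assumed twofold difference in peroxide accumulation already includes it. I would simply describe the groups by their starting states.

Next I follow the dye, which waits for singlet oxygen released when lipid peroxyl radicals meet. Could this indirect signal run early or late? Radical termination and trapping are fast compared with a reaction lasting hours, so any delay should be small. The yield need not be proportional to peroxide concentration, and the dye could become depleted, which may shift the exact ratio. However, both groups share the same lipid and dye, so erasing a twofold difference would take a large bias specific to one protein form. Their colours cannot supply it, since 2 µM heme absorbs only a few percent of the light at these wavelengths.

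The dye also receives about 240 brief illuminations and can sensitise its own oxidation. That exposure is modest and equal across wells, and the protein-free blanks would reveal the drift.

I therefore expect the ferric wells to reach half-maximal signal sooner, in roughly half the time taken by the oxygenated wells. I would subtract the blanks and take each half-maximum from a curve that has actually reached its plateau.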